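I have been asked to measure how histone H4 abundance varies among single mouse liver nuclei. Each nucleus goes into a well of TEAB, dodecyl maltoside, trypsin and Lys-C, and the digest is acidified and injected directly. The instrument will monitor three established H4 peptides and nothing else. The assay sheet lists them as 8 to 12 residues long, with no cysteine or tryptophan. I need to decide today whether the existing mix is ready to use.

A hasty recommendation to add DTT would promise signal that this assay cannot recover that way. Reduction matters in one-well digests when cysteine peptides are wanted, since disulfides and oxidation hide them. There I would include DTT, skip alkylation and acidify promptly, then verify the gain because laboratories report mixed outcomes.

My three targets contain no cysteine, however, and nothing else is being measured. They have no thiols to protect. I will keep the existing mix, run the usual blanks and peptide standards, and go ahead with the nuclei.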